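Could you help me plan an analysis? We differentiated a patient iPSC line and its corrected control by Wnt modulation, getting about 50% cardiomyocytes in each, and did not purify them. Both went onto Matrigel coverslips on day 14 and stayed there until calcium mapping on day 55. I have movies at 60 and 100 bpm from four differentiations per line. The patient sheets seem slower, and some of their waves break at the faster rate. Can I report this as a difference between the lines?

Your cells were last dissociated on day 14, and that date is the same for both lines. Slow, broken waves can be a preparation artefact when unpurified cultures are replated after about day 20, because older cardiomyocytes tend to settle into poorly connected clusters. Yours were moved while young and then had 41 days in place, well beyond the 10 needed for recovery. Recording on day 55 does not create that problem, so go ahead with the ordinary comparison.

First, code the files so that the person scoring them does not know the line. Check each movie for 1:1 capture at each rate. For captured beats with continuous wavefronts, build activation maps and calculate conduction velocity with identical settings, leaving out the area next to the stimulus electrode. Report wave breaks and capture failures as separate outcomes, since they may be part of the phenotype.

Finally, average the coverslips within each differentiation and use differentiations as your replicates. If the slowing holds across them, report it as a conduction difference between the lines.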